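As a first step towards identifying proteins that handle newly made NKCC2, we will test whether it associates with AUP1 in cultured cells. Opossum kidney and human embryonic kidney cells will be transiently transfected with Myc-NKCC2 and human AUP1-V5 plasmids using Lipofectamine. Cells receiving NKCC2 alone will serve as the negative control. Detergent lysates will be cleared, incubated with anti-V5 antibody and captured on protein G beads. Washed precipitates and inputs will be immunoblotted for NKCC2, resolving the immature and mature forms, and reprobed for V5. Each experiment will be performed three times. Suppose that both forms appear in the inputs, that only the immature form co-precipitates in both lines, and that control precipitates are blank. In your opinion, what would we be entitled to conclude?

I start with what the two bands mean. Immature NKCC2 is the core-glycosylated form found mainly in the endoplasmic reticulum, whereas the mature form has been processed in the Golgi. AUP1 resides in the ER and on lipid droplets, so recovering only the immature form fits where the proteins should meet. Since mature NKCC2 is present in the inputs, its absence from the precipitates is informative.

Could immature NKCC2 simply stick to the antibody or beads? An incompletely folded protein with twelve membrane spans might, but it would then also come down from cells expressing NKCC2 alone. With comparable inputs, the blank controls dispose of that explanation.

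I also wonder whether the proteins could meet only after lysis, or share a fragment of incompletely dissolved membrane. Indiscriminate mixing should bring down some mature NKCC2 too, so the selectivity argues against it, although the immature form could be stickier. To explain the whole result, such carryover would have to survive detergent, clearing and washing in both cell lines. I consider that less likely than association in the cell. Overexpression may well increase the amount of complex by loading the ER with folding intermediates, but that limits extrapolation to native kidney without undermining a first test in cultured cells.

I would conclude that, when co-expressed in opossum kidney and human embryonic kidney cells, AUP1 associates preferentially with immature NKCC2, with no detectable association with the mature form. This is consistent with an interaction at the ER and makes AUP1 a good candidate for handling newly made NKCC2. It does not yet show direct binding, association at endogenous levels, or a role in degradation, which would be the questions for the next experiments.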